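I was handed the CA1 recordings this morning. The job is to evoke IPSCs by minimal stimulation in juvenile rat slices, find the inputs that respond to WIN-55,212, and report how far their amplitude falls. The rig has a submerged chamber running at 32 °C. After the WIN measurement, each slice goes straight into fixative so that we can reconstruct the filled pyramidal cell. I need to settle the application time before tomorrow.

I will leave WIN on until the amplitude plateaus, allowing the usual 10 minutes or more, and compare that mean with baseline, failures included. Such exposures wash out poorly, which matters when another modulator must follow on the same input. In that case I would consider a 2-minute pulse under fast perfusion and confirm recovery. But these slices go directly into fixative, so nothing depends on washout, and a pulse would probably understate the suppression I have to report. The standard application is right, with a fresh slice for each recording.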